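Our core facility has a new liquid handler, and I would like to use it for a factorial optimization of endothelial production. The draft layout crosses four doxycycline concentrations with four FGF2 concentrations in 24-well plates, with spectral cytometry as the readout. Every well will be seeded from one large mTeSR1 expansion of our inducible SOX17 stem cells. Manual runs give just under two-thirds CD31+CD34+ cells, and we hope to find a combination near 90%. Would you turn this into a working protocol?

Add maintenance medium as a factor, and give it priority over the dose grid. All your proposed wells share one growth history, so the robot could locate the best doses perfectly and still miss a gain of around 30 percentage points. Prior growth in albumin-free E8 can provide that gain, while surplus FGF2 cannot replace it.

1. Thaw one stock with overnight Y-27632, allowing it to recover in its familiar medium.

2. Establish parallel mTeSR1 and E8 cultures and passage each three times. The shortest effective adaptation is unknown, but do not assume that switching on plating day will serve.

3. Shrink the grid to two media, 500 or 1,000 ng/mL doxycycline, and 25 or 50 ng/mL FGF2. For each medium, add wells omitting doxycycline and wells omitting FGF2. Distribute both media across every plate.

4. On day 0, exchange into Advanced DMEM/F12 containing GlutaMAX, ascorbic acid and the assigned doxycycline. Maintain induction for at least four to five days.

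5. On day 2, dissociate and reseed all wells at the same reduced density. Keep this step even if it must be done by hand, because conversion depends heavily on it.

6. Dispense FGF2 from that point until collection. VEGF and EGF are poor substitutes.

7. Collect matched wells on days 5–8. Score CD31/CD34 double positives and VE-cadherin, since the latter two markers can appear in incompletely converted cells. Compare media at equal doses and times, then repeat with independent cultures.

8. Bank the better starting culture. Expand its progeny in EGM-2 with SB431542, expecting CD34 to decline, and verify acetylated LDL uptake, tube formation and ICAM1 induction by TNF-α.

The medium effect is documented for a single embryonic line, so your comparison is a real test. Even a clear improvement would not identify albumin as the cause, because the formulations differ in other ways.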